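A T7 promoter can be switched on in vitro by an oligo that completes it and leaves a nick at −12. Which strand carries that nick matters. A non-template nick gives slower transcription and less RNA than a template nick. At 30 °C, a strand displacement triggered by that RNA takes about twice as long. The non-template design remains the slower one at low gene or polymerase levels. If you protect the template strand because the polymerase reads it, or treat the two nicks as equivalent, you risk building the slow switch by accident.

A template-nicked gene responds about as fast as an intact one, though this rests on comparing different transcripts and reporters, so a small cost isn't excluded. The twofold difference between nicks applies to response time, which includes lag and downstream steps. Don't read it as a ratio of transcription rates.

The cause isn't established. The non-template nick may weaken polymerase binding, or that design may form fewer complete promoters. The choice of strand is the same either way.

For a fast switch, keep the non-template strand continuous, and let the activating oligo supply the missing upstream part of the template strand. Equimolar activator works. With 100 nM gene and 4 U/µL polymerase, expect the transcript to free half of 250 nM DNA tiles, blocked with 1 µM inhibitor, in roughly an hour. Other loads will give other times.

For a slow switch, split the non-template strand instead, and expect about two hours under the same conditions. In a cascade that activates two compatible tile types in turn, this nick in the second gene gives largely segregated assemblies, whereas a template nick gives mixed ones. At 1 U/µL polymerase, both cascades are sluggish, and you should expect the slow one to be unfinished after ten hours. Lowering a gene's concentration also slows its response, and shortening the toehold that links two stages from 6 to 3 nucleotides roughly doubles the later stage's half-time.

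Don't count on the same ranking or ratio at 37 °C, at other nick positions or with other polymerases. Whatever your system, run your transcript with each nick, alongside an intact promoter and activator-free controls, using one enzyme batch. Record onset delay and half-time, because a saturated endpoint hides differences in speed. If the nicks match, tune timing through gene concentration or toehold length.

Put the nick on the template strand for speed, and on the non-template strand only when you want a delay.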